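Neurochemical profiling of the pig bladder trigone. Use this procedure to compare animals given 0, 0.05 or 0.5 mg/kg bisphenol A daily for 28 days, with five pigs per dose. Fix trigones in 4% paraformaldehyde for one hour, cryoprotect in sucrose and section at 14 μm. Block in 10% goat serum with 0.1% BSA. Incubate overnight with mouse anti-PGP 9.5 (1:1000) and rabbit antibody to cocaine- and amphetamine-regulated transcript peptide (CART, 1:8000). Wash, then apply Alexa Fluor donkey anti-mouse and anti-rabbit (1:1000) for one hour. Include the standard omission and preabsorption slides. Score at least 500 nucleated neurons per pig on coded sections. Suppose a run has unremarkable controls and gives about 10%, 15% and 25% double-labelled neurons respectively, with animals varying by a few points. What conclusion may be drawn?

The readout is the fraction of nucleated, PGP 9.5-positive cell bodies that bind enough CART antibody to be scored as positive. If bisphenol A had no effect, all three groups should sit near 10%, within the few points separating individual animals. A rise to 25% lies well beyond that scatter, while the step to 15% is more modest.

Other sources of fluorescence could imitate CART, including autofluorescent pigment, nonspecific antibody binding and bleed-through from the PGP 9.5 channel. To create this trend, they would have to mark an extra 15% of neurons at the high dose while remaining absent from the omission and preabsorption slides, which is implausible. Blocking with goat serum before donkey secondaries is harmless here, because those antibodies target mouse and rabbit immunoglobulin, and any appreciable cross-reaction would have appeared on the omission slides.

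The fraction could also rise without any neuron gaining CART, if CART-negative neurons died or lost their PGP 9.5 staining. Moving from 10% to 25% in that way would require the disappearance of two thirds of the negative neurons, or 60% of the total. Such a loss should leave visibly depleted ganglia and is unlikely at these doses over 28 days. More peptide lifting previously negative or faint cells above the detection threshold is the simpler explanation.

The supported conclusion is that 28 days of bisphenol A produces a dose-related increase in the proportion of CART-immunoreactive neurons in the pig trigone, by about 1.5-fold at 0.05 mg/kg and 2.5-fold at 0.5 mg/kg, with the higher dose giving the firmer evidence. This is a change in neurochemical phenotype. The staining does not distinguish increased synthesis from reduced transport or release, or establish whether the change is protective, harmful or consequential for bladder function.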